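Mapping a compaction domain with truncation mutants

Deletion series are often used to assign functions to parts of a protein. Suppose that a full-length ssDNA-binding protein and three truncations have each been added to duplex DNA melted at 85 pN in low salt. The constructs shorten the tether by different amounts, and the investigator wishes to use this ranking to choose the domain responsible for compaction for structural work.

The ranking may identify a domain that bridges strands. Melted DNA usually keeps its slack complement, and a construct that fastens the two strands together halves the tension on each. A deletion that prevents bridging then looks like one that prevents compaction.

First fit bare ssDNA in the assay buffer to an extensible freely jointed chain, x(F), and evaluate x(F) − x(F/2). At 85 pN, expect about 0.05 nm/nt. Any amplitude up to this size could arise wholly from load sharing.

Then test every construct on a true single strand, made by attaching both beads to one strand and digesting the other. Keep force and buffer unchanged. Calculate occupancy at concentration c as c/(c + koff/kon), using binding and washout rates, since truncation can also weaken binding. Shortening that disappears despite high occupancy depended on the second strand. This is indirect evidence of bridging, which not all proteins perform.

Finally, rank the constructs by their single-strand shortening at several forces down to about 10 pN, where tension suppresses compaction less. Choose the domain from that ranking.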